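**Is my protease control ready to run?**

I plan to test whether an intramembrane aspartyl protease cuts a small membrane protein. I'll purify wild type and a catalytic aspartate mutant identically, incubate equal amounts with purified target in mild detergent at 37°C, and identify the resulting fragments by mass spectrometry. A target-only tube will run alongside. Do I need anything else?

**Best answer**

The usual worry is a contaminating protease, but your identically purified mutant covers that.

A subtler issue is that mutating an active site can remove several functions, which misleads whenever more than one could produce the readout. In cells, SPPL2c's aspartates also help bind and protect an uncleaved partner, so a fall in partner abundance with either mutant can be mistaken for dependence on proteolysis.

You, however, are identifying the fragments themselves. Protective binding cannot break a peptide bond, and a mutant that also binds poorly is still a valid inactive preparation. Run the three conditions as planned. Target fragments that appear with wild type, but with neither the aspartate mutant nor target alone, support cleavage by your enzyme.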